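How long must you wait before nothing means no? Yeast biologists use a dye that moves from the cell surface to the digestive compartment in thirty minutes. In cultures that are ceasing to grow, it takes hours, and we don't know why. Look at thirty minutes, and you see scattered dots where you expected a ring.

Plant engineers making bioplastic in leaves are tempted to harvest around day four, when fluorescent test proteins shine brightest. They find no plastic, probably because it builds up slowly, though re-infiltrated leaves contain it on day thirteen. Both groups have borrowed a timetable from a faster case.

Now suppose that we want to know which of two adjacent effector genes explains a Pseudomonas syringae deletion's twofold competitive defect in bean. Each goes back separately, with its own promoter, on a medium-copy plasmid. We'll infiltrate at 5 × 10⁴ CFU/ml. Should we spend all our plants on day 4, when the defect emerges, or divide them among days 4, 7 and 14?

The first option buys precision, but look at whose timetable it uses. It assumes that the cure shows as promptly as the defect, and anything slower scores zero. Our defect is the fluorescent protein, and our rescue is the plastic. Both plasmids could seem useless, and you might announce that the two genes are needed together.

No analogy tells you the length of the delay. That is a fact about bean, known for very few effectors and still unexplained: rescue can be missing at four days, partial at best at seven, and apparently complete at fourteen. It takes no second infiltration.

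So divide the plants. Compete the deletion and each complemented strain against wild type at every harvest, in triplicate, in three experiments. Choose day 14 in advance, and ask which gene restores competitiveness then, while the deletion itself still lags.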